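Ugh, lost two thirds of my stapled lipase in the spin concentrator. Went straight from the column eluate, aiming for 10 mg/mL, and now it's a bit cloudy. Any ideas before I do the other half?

Your lipase has most likely aggregated at the membrane, where the local concentration climbs far above the average. Lipases have sticky hydrophobic surfaces, and elution buffer is often a poor place to concentrate them, so change the buffer first and aim lower.

Desalt or dialyse the other half into something like 20 mM HEPES pH 7.5, 150 to 300 mM NaCl and 5 to 10% glycerol, keeping at least one pH unit from the pI. Clear it by centrifugation, then concentrate at about 2,000 g and 4 °C in five-minute bursts, mixing gently between them. Try a small portion first, checking A280 as you go, and stop when concentration no longer rises in step with the falling volume. Settle for 2 to 3 mg/mL if your experiment allows.

Before that, spin the cloudy sample at 16,000 g for ten minutes and run equivalent amounts of supernatant, pellet and flow-through on a gel. A heavy pellet confirms aggregation. If the missing protein is in none of them, it is probably on the membrane, so use a smaller device or switch between PES and regenerated cellulose. Protein in the flow-through means a leak or too large a cutoff, and you can recover it with a fresh unit rated at a third of the protein's mass or less. Include some original eluate too, since covalent dimers from stapling between molecules can seed aggregation and are best removed by SEC.

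If the pilot still clouds, compare 500 mM NaCl, 50 mM each of arginine and glutamate, and 0.1% CHAPS, bearing in mind that detergents can change lipase activity. You can also avoid the membrane by step eluting from a small ion exchange column.

Keep the cleared supernatant, which is probably usable if its specific activity is normal. Its concentration also gives you a rough idea of the solubility limit in that buffer.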